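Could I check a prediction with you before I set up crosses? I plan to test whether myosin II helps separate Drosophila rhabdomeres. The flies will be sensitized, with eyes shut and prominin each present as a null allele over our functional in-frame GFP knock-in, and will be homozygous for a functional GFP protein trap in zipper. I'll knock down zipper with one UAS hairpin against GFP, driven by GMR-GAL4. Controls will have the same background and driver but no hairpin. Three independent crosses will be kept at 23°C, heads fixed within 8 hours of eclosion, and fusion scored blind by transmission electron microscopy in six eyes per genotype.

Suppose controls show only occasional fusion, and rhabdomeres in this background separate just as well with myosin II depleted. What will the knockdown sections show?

I'll start with what differs between the two genotypes. The hairpin is meant to remove Zipper, but it recognises GFP sequence in any transcript, and three genes here carry that sequence. The in-frame knock-ins put GFP into the eyes shut and prominin mRNAs, so cleavage will destroy those messages too. Because each sits over a null, there is no untagged copy to escape. The shared background looks as though it should cancel, but the tags are harmless in controls and become silencing targets in the knockdown.

Would that loss be large enough to matter? GMR-GAL4 is active in photoreceptors from the larval eye disc onward, well before they use Eyes shut and Prominin to open the interrhabdomeral space in the pupa. Both genes are already down to one copy, and occasional fusion in controls suggests little reserve. Knockdown at 23°C may be incomplete, but I can't expect a hairpin that usefully depletes Zipper to spare two other transcripts with the same target. Even a partial further reduction should be enough, making chance off-target matches a minor concern by comparison.

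So I expect the knockdown sections to show substantially more rhabdomere fusion than controls, with reduced or collapsed interrhabdomeral space, even though myosin II is dispensable under your assumption. That would look misleadingly like a requirement for myosin II. Before crossing, I'd switch to hairpins against zipper's own sequence, or keep the GFP hairpin and put the eyes shut and prominin nulls over untagged wild-type alleles. Running the GFP hairpin in your present sensitized background with untagged zipper would reveal the artefact directly, since those flies should still show fusion.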